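When does a binding signal mean recognition? I've been reading about tiny metal wells where a dyed protein glows on meeting its anchored partner. Protein stuck to the wall glows too, inflating occupancy. Only real binding also dims the partner's dye. Any surrounding surface could pad a measurement this way.

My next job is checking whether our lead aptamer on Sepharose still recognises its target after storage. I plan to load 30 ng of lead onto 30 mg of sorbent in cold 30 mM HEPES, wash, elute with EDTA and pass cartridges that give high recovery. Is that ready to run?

I too would be counting everything a solid holds, and numerous weak sites can capture much of a dilute substance. Lead is my protein; the DNA backbone and Sepharose are my wall. In this buffer even unrelated DNA retains lead, so a spoiled aptamer could pass.

I have no second dye to expose sticking, so I must suppress it chemically. What works here is 5 mM MgCl₂ alone at pH 6.0. I'll condition and load in that at 4 °C, wash cold with 5 mL, and run a poly-T cartridge alongside. After slow EDTA elution at room temperature, a sound cartridge should return about 80% of the lead, against about 10% from poly-T.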